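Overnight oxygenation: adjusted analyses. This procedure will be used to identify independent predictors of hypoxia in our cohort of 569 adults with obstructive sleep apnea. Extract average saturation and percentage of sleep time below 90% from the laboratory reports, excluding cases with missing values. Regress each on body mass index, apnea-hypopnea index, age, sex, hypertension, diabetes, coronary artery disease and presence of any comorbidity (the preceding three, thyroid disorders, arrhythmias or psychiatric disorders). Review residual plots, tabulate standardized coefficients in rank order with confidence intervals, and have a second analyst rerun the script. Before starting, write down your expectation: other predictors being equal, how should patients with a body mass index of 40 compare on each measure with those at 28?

Let's picture two patients with the same apnea-hypopnea index, age, sex and illnesses. At a body mass index of 40, abdominal and chest loading reduces resting lung volume, especially when lying down. We get a smaller oxygen reserve, more airway closure at the lung bases and sometimes hypoventilation. Each event therefore starts from a lower saturation and falls faster, even though the event count is identical.

Could overlap among predictors hide this? If we take a rough correlation of 0.3 to 0.5 between body mass index and apnea severity, the standard error grows by only about 5 to 15%. With 569 patients, we would need much tighter dependence to lose a substantial effect. The any-comorbidity variable overlaps with its components, which makes those coefficients less precise and their ranks harder to interpret. However, it is not their exact sum, and that overlap should barely disturb the body mass index estimate.

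We should write down that patients at 40 will have lower average saturation and a greater percentage of sleep below 90% than otherwise similar patients at 28. We expect body mass index to remain among the strongest independent predictors, alongside apnea severity. Each adjusted difference will be 12 times its unstandardized coefficient.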